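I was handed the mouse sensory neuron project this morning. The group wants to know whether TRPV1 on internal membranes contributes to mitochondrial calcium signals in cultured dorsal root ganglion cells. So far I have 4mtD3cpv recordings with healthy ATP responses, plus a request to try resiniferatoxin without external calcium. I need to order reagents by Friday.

Ordinarily I would keep the ratiometric sensor, but seeing ATP responses does not mean it can see gradual ER seepage. That might barely raise matrix Ca²⁺, so I will order mito-R-GECO1 for its sensitivity. I need enough resiniferatoxin to titrate to 10 µM. I will measure ΔF/F₀ against vehicle immediately after addition, since waiting 30 minutes could turn an increase into a decrease. I am borrowing these expectations from a cardiac line, so I should check ER release, matrix pH and sensor saturation in my neurons.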